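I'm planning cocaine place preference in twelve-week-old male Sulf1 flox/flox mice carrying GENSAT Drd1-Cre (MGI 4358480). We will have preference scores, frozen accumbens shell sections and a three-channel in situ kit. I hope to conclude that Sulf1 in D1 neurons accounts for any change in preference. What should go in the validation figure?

Give D2 neurons as much space as D1 neurons. With your allele and driver, most cells of both types fall below the Sulf1 mRNA threshold in the adult male shell. A figure showing only D1 loss would conceal the main obstacle to your conclusion.

1. Collect three conditional, three Cre-negative and three germline-null brains, and stain them in one run.
2. Assign your channels to the deleted Sulf1 exons, Drd1 and Drd2.
3. Choose the cutoff from Cre-negative and null sections, improving the assay if they overlap. With a weak probe overhanging retained exons and a one-dot cutoff, roughly a fifth of null cells can look positive.
4. Count blind, then plot percent positive and dots per cell for each population and genotype. Dot counts can reveal partial loss that the cutoff hides.

Call the knockout selective in the shell only if D1 cells resemble nulls and D2 cells resemble controls. If both decline, report any preference change as a phenotype of this cross, state the D2 reduction, and drop the D1-only wording.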